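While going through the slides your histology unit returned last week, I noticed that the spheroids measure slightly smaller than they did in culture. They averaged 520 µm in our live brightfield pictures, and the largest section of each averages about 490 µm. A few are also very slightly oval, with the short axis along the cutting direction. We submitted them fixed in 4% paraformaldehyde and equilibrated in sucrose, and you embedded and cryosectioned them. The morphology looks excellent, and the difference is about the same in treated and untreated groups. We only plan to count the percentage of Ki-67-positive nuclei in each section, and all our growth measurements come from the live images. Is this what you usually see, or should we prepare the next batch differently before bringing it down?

Yes, that's normal, and there's no need to prepare the next batch differently. Going from 520 to 490 µm is about a 6% reduction in diameter, which is modest for fixed, cryosectioned material. Fixation and sucrose can both shrink tissue a little, and the largest section collected may not pass exactly through the centre. The slight oval shape, with its short axis along the cutting direction, is ordinary compression from the blade.

None of this should affect your Ki-67 result. You're counting positive nuclei as a fraction of all nuclei, the change is similar in both groups, and your growth data come from the live images.

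A few things will help when you do the counting:

- Use the largest section, or one close to it, from each spheroid. Ki-67 is usually concentrated near the rim, so sections near a pole overestimate the positive fraction.
- Count across the whole section with the same threshold for both groups, and treat any necrotic centre consistently.
- If you count several sections from one spheroid, combine them into one value for that spheroid.

For the next batch, keep the same fixation time and sucrose steps so that the two are comparable, and bring it down as before.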